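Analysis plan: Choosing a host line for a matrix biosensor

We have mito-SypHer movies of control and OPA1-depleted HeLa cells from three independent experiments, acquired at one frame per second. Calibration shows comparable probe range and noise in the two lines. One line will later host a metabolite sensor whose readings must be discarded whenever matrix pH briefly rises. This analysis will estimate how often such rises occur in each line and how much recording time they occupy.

Flash counts mislead when they are used to infer electrical activity, because mitochondria can keep depolarizing after their pH response has failed. That question would require simultaneous TMRM imaging, detection of events in TMRM, and the fraction accompanied by a flash. Our endpoint is the pH rise itself. A depolarization without one does not meet the discard rule, so conventional flash counting is appropriate.

We will detect transient SypHer increases using the same noise-based threshold rule in both lines, blind to identity. Regions brightening together will count once, and focus artifacts will be excluded. For each cell, we will divide the number of flashes by the minutes observed, and the number of frames containing a flash by all frames. Cells without flashes will contribute zeros. We will estimate differences between lines with experiment as a blocking factor.

Reports on flashes are not consistent across laboratories, so the analyst should check sample traces by eye and confirm that any difference recurs across experiments. Conclusions will concern matrix pH transients only.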